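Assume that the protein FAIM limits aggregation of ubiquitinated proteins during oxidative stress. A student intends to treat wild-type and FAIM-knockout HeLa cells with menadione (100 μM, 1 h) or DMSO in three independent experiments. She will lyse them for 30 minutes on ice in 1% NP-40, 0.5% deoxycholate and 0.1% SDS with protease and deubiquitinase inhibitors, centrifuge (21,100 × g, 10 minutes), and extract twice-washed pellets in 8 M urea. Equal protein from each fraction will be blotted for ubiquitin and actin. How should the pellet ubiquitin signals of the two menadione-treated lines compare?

It helps to follow the ubiquitin conjugates from cell to lane. Menadione damages proteins, which may be ubiquitinated and then degraded, remain soluble or aggregate. On your assumption, more aggregate without FAIM. At lysis, the cold and inhibitors preserve the conjugates, while the detergents release free ubiquitin and most soluble and membrane proteins. Small or loose aggregates stay in the supernatant, and large, resistant ones pellet.

Could unaggregated conjugates pellet too? Some will, since chromatin carries ubiquitinated histones and some cytoskeleton resists this buffer. To create or conceal a difference, though, that background would have to differ substantially between the lines or swamp the stress response. Both are HeLa cells extracted identically, two washes remove most trapped lysate, and the DMSO pellets reveal any baseline difference. Monoubiquitinated histones also run at roughly 25 kDa, well below the polyubiquitin smear. I would not expect this to change the comparison.

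Next, 8 M urea should recover most amorphous aggregates. Any resistant residue would tend to understate the difference. Loading equal protein then makes the readout ubiquitin per unit of pellet protein, which could hide an increase if the whole pellet grew in proportion. After only an hour, however, much of it should still be ordinary nuclear and structural material, so extra conjugates should show as enrichment. Actin can itself become insoluble under oxidative stress, so a total-protein stain is the better loading check for these lanes.

The menadione-treated knockout should therefore give a stronger pellet ubiquitin signal than the treated wild type, chiefly as a high-molecular-weight smear, and a larger rise over its DMSO control. The soluble fractions may differ much less, since a small shift out of that pool can noticeably enrich the pellet.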